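An assay misses real positives when its signal requires something beyond the activity under study.

Heart muscle cells grown from human stem cells can switch on the genes associated with enlargement without covering any more of the dish, possibly because they are flat and immature. A screen that scores cell area then labels active compounds inactive, although transcript measurements would catch them.

Likewise, bacteria can persist in a mouse's intestine while faecal cultures stay negative for weeks. The reason is unknown, but the test requires them to be shed as well as present. In both cases, an absent consequence is mistaken for an absent source.

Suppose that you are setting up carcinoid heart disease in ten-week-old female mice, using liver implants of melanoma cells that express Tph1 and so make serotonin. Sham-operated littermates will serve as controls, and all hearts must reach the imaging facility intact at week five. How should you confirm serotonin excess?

The clinical choice, urinary 5-HIAA, has its own added requirement. Just as the cells must spread and the bacteria must be shed, serotonin must be broken down through monoamine oxidase. Mice also use glucuronidation, which may explain why 5-HIAA can stay near control values while the right heart valves remodel. A successful model could then be written off.

Hidden gut bacteria are found by sampling where they live, but puncturing the right ventricle would endanger your valves. Measure serotonin in urine instead. Findings differ between laboratories, so verify the choice locally.

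1. Pilot both analytes, using sham urine to establish quantification limits.
2. Collect urine in individual metabolic cages for the last 24 hours, and freeze promptly.
3. Thaw, spin at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3.
4. Quantify unconjugated serotonin by HPLC with electrochemical detection, and measure creatinine in the same sample.
5. Compare ln(serotonin/creatinine) with shams and plot it against right valve volumes. Do not reject the model for unchanged 5-HIAA.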